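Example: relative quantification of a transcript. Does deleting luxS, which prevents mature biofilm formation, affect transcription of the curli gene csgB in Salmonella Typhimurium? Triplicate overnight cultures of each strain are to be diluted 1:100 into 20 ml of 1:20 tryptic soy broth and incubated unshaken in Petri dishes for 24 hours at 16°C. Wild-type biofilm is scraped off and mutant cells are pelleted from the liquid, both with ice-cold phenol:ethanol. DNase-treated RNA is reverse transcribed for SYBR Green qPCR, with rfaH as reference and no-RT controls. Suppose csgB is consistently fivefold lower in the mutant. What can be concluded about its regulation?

Start with what went into each tube. The wild-type RNA came from cells scraped out of a biofilm, whereas the mutant RNA came from cells floating in the liquid. Genotype and way of life therefore changed together.

Could the choice of population alone produce a fivefold difference? It would require csgB expression to differ strongly between attached and free cells of the same strain, and that is just what we expect of this gene. Curli fibres are a main component of the biofilm matrix, and their activator, CsgD, is switched on in only part of the population in cool, dilute medium. Cells with it switched on tend to aggregate and attach, leaving the liquid enriched for cells with it off. Wild-type biofilm could easily contain fivefold more csgB transcript than wild-type cells floating in the same dish. The bias is thus large enough, and it points in the observed direction.

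The controls cannot remove it. The rfaH reference corrects for RNA input, the no-RT reactions reveal contaminating DNA, and the triplicates repeat the same unequal sampling three times.

A fair comparison needs matching populations. Harvest the entire contents of each dish, attached and free cells together, to compare average expression. Also compare free cells from both strains at an earlier time, before the wild type has built a biofilm, to see whether the difference precedes attachment. If it does, test whether supplying luxS restores expression, since the deletion can also disturb the neighbouring small RNA gene micA.

The present result shows only that free-floating mutant cells contain about fivefold less csgB transcript, relative to rfaH, than wild-type biofilm cells. It does not establish that luxS regulates csgB.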